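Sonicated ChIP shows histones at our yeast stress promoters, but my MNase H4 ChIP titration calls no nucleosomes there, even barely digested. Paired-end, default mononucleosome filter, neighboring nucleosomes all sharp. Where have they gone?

My best bet is that your size filter discarded them. Even light digestion can cut fragile nucleosomes internally, leaving only 80 to 130 bp. Remove the filter and plot fragment length against midpoint for ChIP and input at each dose, including long fragments from light digests.

Then profile the lightest digest's H4 fragments under 140 bp, normalized to their own total, since intact nucleosomes otherwise swamp them. A promoter peak that fades with heavier digestion supports fragile nucleosomes, though it can't distinguish partly unwrapped or remodeled nucleosomes from hexasomes. If gel or bead selection removed short fragments, remake the libraries with a 1.8x cleanup.

If no size class shows H4 despite good short-fragment depth, the promoters may really be depleted, with sonicated fragments carrying signal from neighboring nucleosomes.

Check the post-MNase pellet by qPCR for insoluble promoter chromatin too. If it remains ambiguous, histone ChIP-exo can locate the signal without MNase.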